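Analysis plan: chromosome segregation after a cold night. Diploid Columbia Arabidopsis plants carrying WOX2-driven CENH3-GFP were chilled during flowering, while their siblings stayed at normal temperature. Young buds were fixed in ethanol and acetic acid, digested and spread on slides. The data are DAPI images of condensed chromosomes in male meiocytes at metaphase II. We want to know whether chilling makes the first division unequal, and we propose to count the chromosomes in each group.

The counts will proceed as proposed. Buds this young would be a problem if green dots stood in for chromosomes. Live meiocytes and young spores typically contain an autofluorescent green dot and do not yet show WOX2-driven signal, so reporter counts must wait for late uninucleate microspores. Our images, however, show whole chromosomes stained with DAPI. Neither the green dot nor the timing of the reporter enters this measurement.

We will code the slides to hide the treatment and score intact cells with two clearly separated groups. Five chromosomes in each group will count as balanced segregation, while six and four, or any other unequal split totaling ten, will count as unbalanced. Cells with unresolved overlaps will be recorded as unscorable. We will then compare the unbalanced fraction between treatments, using plants as replicates. No count will be adjusted for autofluorescence.

Experience with live reporter counting varies among laboratories, so anyone adding that assay should first verify its window against nontransgenic buds.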